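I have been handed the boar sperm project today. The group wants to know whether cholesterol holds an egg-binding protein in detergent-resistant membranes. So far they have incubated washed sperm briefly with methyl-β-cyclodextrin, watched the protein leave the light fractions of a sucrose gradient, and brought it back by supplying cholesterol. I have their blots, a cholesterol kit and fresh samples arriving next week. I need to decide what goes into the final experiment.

A gradient shift after cyclodextrin can reflect any lipid the reagent removed, and it takes up more than cholesterol. Phosphatidylcholine and sphingolipids can drop while bulk cholesterol looks untouched. Our rescue doesn't identify the missing lipid either, since extra cholesterol might restore order to a membrane short of something else. Above all, then, I need to measure all three classes. Reports are mixed, and only my own measurements will show whether sperm behave this way.

I'll split at least three independent collections into vehicle, treated, add-back and time-matched recovery tubes, with matching tubes for gradients. Recovery without cholesterol will show whether the protein returns unaided.

After washing and disrupting the cells, I'll clear the nuclei and pellet membranes without detergent at 100,000 × g for an hour. I'll assay protein and cholesterol, then blot total target and flotillin so that I don't mistake loss for movement.

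Next comes a chloroform and methanol extraction of every condition. I can quantify phosphatidylcholine and sphingolipids by thin-layer chromatography, using standards and keeping densitometry in the linear range. I'll express each lipid per milligram of protein and take 1 − treated/vehicle as its fractional loss. Percentages of total lipid could fool me, because one class shrinking inflates the rest.

Even if cholesterol stays flat, I'll run the gradients at this dose. A bulk reading could miss a loss confined to the plasma membrane. For target and flotillin, I'll divide buoyant signal by the sum over all fractions.

If only cholesterol drops, and add-back normalises both it and flotation, cholesterol loss is a supported cause. If other lipids drop, I'll write "cyclodextrin-sensitive and reversed by cholesterol loading". Cholesterol overshoot or persistently low lipids after add-back would hint at compensation. Establishing cholesterol's role would take an independent way of lowering it, and whether displacement alters egg binding remains a separate question.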